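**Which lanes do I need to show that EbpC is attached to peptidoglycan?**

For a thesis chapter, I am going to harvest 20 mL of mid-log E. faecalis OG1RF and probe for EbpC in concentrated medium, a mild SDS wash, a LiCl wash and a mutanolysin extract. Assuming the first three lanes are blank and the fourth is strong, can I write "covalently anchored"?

**Best answer**

No. Exponentially growing OG1RF ΔbpsΔsrtA has no sortases, yet its mostly monomeric EbpC gives those same three blanks and a mutanolysin band. You need that double mutant next to your wild type in every fraction. A single srtA deletion leaves the pilus sortase working.

Keep the medium from both cultures and split the cells among four parallel treatments: 0.5% SDS (90 minutes, 25 °C), 1 M LiCl (one hour, 42 °C), buffer, and mutanolysin in 0.5 M sucrose containing protease inhibitors. Normalize by OD × culture volume and blot the lot together. Confirm that a known wash-extractable protein comes off, and use a cytoplasmic marker to catch lysis, which you must correct before interpreting anything.

You are looking for EbpC that moves into the mutant's medium or washes. Even a partial move supports sortase-dependent anchoring. Without one, pursuing a covalent bond means testing purified walls after boiling in SDS, with chemical identification of the linkage for direct proof.

If the strains look alike, write "tightly cell-associated and released by wall digestion" in your chapter.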